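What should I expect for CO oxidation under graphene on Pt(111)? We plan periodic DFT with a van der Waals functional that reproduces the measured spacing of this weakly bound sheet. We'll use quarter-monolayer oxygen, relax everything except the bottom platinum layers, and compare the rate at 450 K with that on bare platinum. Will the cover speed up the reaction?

Many would question your treatment of dispersion, but matching the measured spacing makes it a reasonable choice. Less obvious is that you're letting an extended sheet move freely inside a repeating cell. Any shift then moves the entire sheet, which can find a comfortable position for every intermediate. A real sheet, anchored elsewhere, may lack that freedom.

Your graphene could therefore slide away from an awkward transition state, and you would credit the cover with an easy reaction that depends on this motion. Under bilayer silica, lateral position can change a barrier by about 0.7 eV, probably through alignment with the rings. For graphene this is only a suspicion, and I can't predict the sign, since restricting motion can slow some steps and speed others.

To find out, calculate the pathway twice. Keep your relaxed series, recording how far the sheet slides, and add one with x and y of every graphene atom fixed at the starting values. Leave z free, because a frozen sheet probably overstates repulsion. Include reactant entry and product escape, which for graphene means edges or defects, and give each series its own kinetic model. Claim an enhancement only if both come out faster than bare platinum.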